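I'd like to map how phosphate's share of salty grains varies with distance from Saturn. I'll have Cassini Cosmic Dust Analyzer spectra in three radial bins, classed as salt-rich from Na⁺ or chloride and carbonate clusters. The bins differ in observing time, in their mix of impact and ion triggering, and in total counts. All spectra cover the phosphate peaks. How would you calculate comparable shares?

Each bin contains only what a pass-or-fail classification let through. When passing depends on a trait that some good candidates lack, the losses pile up in that group. Molecular biologists who reject DNA by ultraviolet purity, for example, throw out root extracts that would have amplified despite their contaminants.

Your good but rejected candidates are probably phosphate grains. Triggering on Na⁺ removes that line, and they lack the clusters that keep chloride and carbonate grains identifiable. Overall, their share is likely to be nearly threefold low. Worse, bins with more ion triggering should lose more, which could create a radial trend from uniform dust.

Sort the spectra by trigger mode, using metadata or the presence of the early lines. If phosphate strongly favours impact triggering, divide each bin's impact-triggered phosphate count by its impact-triggered salt-rich count. Don't apply one correction factor to all three. This assumes that the subtypes trigger on impact equally readily, so show the unrestricted values too. Use exact binomial intervals, as you will retain only about a third of your spectra.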